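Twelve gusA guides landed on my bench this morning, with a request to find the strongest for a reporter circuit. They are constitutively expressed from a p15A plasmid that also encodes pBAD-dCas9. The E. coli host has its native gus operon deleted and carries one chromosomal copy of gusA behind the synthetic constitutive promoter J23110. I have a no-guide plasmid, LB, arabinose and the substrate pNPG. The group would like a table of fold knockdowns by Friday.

Seeing pBAD and gusA together makes me check what drives the target. At its native promoter, gusA can be suppressed by 0.2% arabinose, probably through catabolite repression, leaving little range for comparing guides. In that case I would skip induction and work with leaked dCas9. This copy runs from J23110, however, and the native operon is gone. The sugar-sensitive regulation is absent, so I will induce normally.

1. I will start overnight cultures from three colonies of each guide strain and of the no-guide strain, all under selection.
2. In the morning, I will dilute them 1:50 into selective LB with 0.2% arabinose and shake them for three hours at 37°C. The no-guide strain gets the same dose, as in any induction experiment. The medium needs no glucuronide, because the reporter is already on.
3. I will pellet and wash the cells, note the OD600 of each suspension, and treat them with SDS and chloroform so that substrate reaches the enzyme freely.
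4. For the reaction, I will combine 20 µL of suspension with 80 µL of 1.25 mM pNPG in pH 7.5 buffer containing 20 mM HEPES and 150 mM NaCl. The reader will log absorbance at 405 nm each minute at 37°C, with a cell-free well as the blank.
5. I will fit the straight part of each trace and convert it to units using 1000 × absorbance change per minute / (0.02 mL × OD600). Any sample too fast to fit gets diluted and rerun, with the dilution factored in.
6. For the table, I will divide mean no-guide activity by mean activity for each guide and report the variation among replicates.

The guides with the largest reproducible ratios under ordinary induction are the ones I will recommend on Friday.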